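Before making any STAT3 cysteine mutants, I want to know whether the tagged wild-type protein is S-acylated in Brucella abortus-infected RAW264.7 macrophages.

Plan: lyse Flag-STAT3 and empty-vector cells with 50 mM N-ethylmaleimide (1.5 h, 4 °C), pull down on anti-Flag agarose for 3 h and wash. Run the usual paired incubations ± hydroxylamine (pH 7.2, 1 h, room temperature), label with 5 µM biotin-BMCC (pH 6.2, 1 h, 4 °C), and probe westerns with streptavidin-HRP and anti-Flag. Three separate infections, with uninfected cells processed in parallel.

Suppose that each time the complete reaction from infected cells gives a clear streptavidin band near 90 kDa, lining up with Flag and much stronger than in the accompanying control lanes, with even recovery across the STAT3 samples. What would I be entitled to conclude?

Let's start with what puts biotin on that band. We cap free cysteines with NEM, cleave thioesters with neutral hydroxylamine, and label the newly exposed thiols with biotin-BMCC. So we need to ask whether the signal really comes from a thioester, and whether that thioester is on STAT3.

Could we be labelling cysteines that NEM missed? STAT3 has plenty, and blocking a folded protein in the cold can leave some free. But those should also label without hydroxylamine. To fool us, hydroxylamine would have to expose a large hidden population, which is unlikely at pH 7.2, where it is neither a strong denaturant nor an effective disulfide reductant. With 50 mM NEM, weak control lanes and even Flag recovery, neither poor blocking nor unequal loading explains the result well.

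Could the band be a passenger? The empty-vector lane deals with proteins that stick to the resin and with endogenous biotinylated proteins, though it cannot exclude a partner that comes down with STAT3 itself. That partner would have to survive the washes, carry a thioester, run at the same position and supply most of the signal. Since the bait is normally far more abundant than its partners, STAT3 is much the likelier source, and the planned cysteine mutants will test that further.

We would therefore be entitled to conclude that Flag-STAT3 is S-acylated in infected RAW264.7 cultures, as shown by reproducible, hydroxylamine-dependent labelling, and we can go ahead with the mutants. The exchange removes the acyl group, so it does not identify it as palmitate, nor does it give us the site or the fraction modified. To add that infection increases acylation, we would need the hydroxylamine-dependent signal, normalised to Flag, to exceed that from the parallel uninfected cells on the same blot.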